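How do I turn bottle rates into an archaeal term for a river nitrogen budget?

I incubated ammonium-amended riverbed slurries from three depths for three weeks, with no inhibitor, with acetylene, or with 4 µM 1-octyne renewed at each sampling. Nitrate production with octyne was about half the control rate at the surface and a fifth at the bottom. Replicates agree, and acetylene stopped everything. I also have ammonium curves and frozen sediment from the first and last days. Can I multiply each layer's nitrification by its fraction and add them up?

Best answer: That sum would only be an upper bound. Bacterial ammonia oxidizers can stay substantially active in sediment despite renewed octyne. Without growth, and with archaea unaffected, your fraction is R = a + f(1 − a), where a is the archaeal share and f is the fraction of bacterial activity remaining. Your whole profile could arise with almost no archaeal activity if inhibition is weaker near the surface. Neither replication nor acetylene tests this.

1. Run bacterial and archaeal amoA qPCR on the start and end samples of every treatment. Bacterial growth alongside nitrate production under octyne indicates incomplete inhibition, assuming these bacteria grow only by oxidizing ammonia. This check matters most.

2. Compare archaeal growth among treatments. Similar growth under acetylene suggests it is unrelated to nitrification.

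3. Add no-ammonium incubations and, ideally, several octyne doses per depth. Keep using nitrate for rates, since sediment releases ammonium.

4. If bacteria escaped, fit all treatments jointly, one depth at a time. For each group, use r = f × vmax × B × C/(K + C) and dB/dt = Y × r − k × B. Here vmax is maximum rate per cell, B cell density, C ammonium, K half-saturation, Y yield and k decay. Assume one amoA copy per archaeon and three per bacterium. Fix f at one in controls and zero with acetylene, and estimate it under octyne. The summed rates give nitrate production. Add ammonium release, assimilation or nitrification-independent archaeal growth if needed.

5. Use Bayesian fitting with literature priors, log-transform nitrate and gene counts, and give scarce measurements more weight. Distrust poor fits and flag parameters that just return their priors.

6. Integrate each group's uninhibited rate, and take those shares into your budget.

Standard primers miss comammox, so assay them separately or state that the bacterial term may include them.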